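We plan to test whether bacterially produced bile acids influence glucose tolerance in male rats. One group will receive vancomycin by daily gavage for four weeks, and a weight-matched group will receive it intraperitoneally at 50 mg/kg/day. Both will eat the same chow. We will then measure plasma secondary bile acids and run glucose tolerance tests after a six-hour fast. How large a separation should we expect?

Possibly more important than the size is what you are measuring it from, since your reference animals also undergo a substantial treatment. When a reference already has part of the intended deficit, the shared part cancels. Malaria researchers meet this with parasites whose transport protein can be turned down on demand. Transport can be impaired beforehand, possibly from incomplete expression, so turning it down appears to have no consequence.

Your injected rats would be those already impaired controls. With bile acids depleted in both groups, similar glucose curves could persuade you that these compounds are irrelevant when you had barely varied them.

Expect a smaller bile acid separation than you would see against vehicle. Although vancomycin is cleared mainly by the kidneys, repeated intraperitoneal dosing lowers rats' secondary bile acids and hippuric acid, resembling oral treatment. It possibly reaches the intestine through bile. This does not tell us how glucose tolerance will respond.

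Add a vehicle group for each route, and measure bile acids on days 7, 14 and 28, along with fecal drug and community composition. If several secondary bile acids fall repeatedly after injection, analyse that arm as a second depleted group, against its own vehicle.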